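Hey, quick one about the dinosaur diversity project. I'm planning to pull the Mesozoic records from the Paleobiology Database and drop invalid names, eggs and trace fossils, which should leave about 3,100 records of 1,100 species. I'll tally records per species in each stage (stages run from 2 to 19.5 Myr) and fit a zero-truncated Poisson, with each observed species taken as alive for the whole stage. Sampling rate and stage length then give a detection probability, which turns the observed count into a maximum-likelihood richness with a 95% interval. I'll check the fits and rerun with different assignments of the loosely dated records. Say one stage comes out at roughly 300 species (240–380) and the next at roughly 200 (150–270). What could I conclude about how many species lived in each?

The detail that matters is treating every species as alive for the whole stage. Dinosaur species probably lasted roughly one to a few million years, so in a stage of 10 to 19.5 Myr most were present for only a fraction of it. Short-lived species are missed more often than one shared rate predicts, so you overestimate detection and underestimate richness.

That can be large. As a rough illustration, with exponentially distributed durations and your overall 2.8 records per observed species, true detection would be about 65%, while the Poisson fit would say over 90%. Richness would come out about 30% low, and the intervals don't include that error. Reassigning loosely dated records won't fix it.

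I'd treat 300 and 200 as probable underestimates of each stage's total, with true values possibly above the upper limits. You couldn't claim a decline either, since longer stages both accumulate more species and suffer more bias. Try bins of similar length, and simulate realistic turnover to check interval coverage.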